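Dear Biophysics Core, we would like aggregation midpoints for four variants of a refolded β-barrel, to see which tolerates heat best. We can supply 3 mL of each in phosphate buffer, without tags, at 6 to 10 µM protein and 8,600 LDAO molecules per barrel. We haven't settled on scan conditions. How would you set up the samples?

Thank you for the details. Your stocks are standardised by the amount of one component per unit of another, which leaves the actual level of each free to vary. A process sensitive to both levels can change even when that figure stays put.

Your LDAO will range from about 1.2% to 2%. Over that span, raising barrel and detergent together can raise the midpoint, apparently because protection keeps growing after micelles are plentiful and exceeds the cost of added protein. Scanned as supplied, the most concentrated variant would probably have an unearned advantage.

Since ratio matching won't give comparable midpoints, we would choose common concentrations from two pilot series, for which we'd need some stronger stock of one variant. One covers 5 to 25 µM protein in 1% LDAO, and the other covers 0.5% to 4% LDAO at your ratio. We expect opposite slopes, so either alone would mislead. We'll check circular dichroism and oligomers first, then scan at 340 nm against detergent-matched blanks at several rates between 0.5 and 5°C/min. We want good folding, a finished transition and linear trends, most likely at 5 µM, 1% and 1°C/min. All four variants will then be run at exactly the chosen settings.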